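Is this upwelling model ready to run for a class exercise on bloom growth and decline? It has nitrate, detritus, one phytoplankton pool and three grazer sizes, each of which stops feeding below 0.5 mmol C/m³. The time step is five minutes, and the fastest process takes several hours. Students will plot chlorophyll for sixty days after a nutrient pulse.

Best answer: Time-step error is the standard worry, but five minutes is comfortably shorter than anything you simulate.

One cutoff across several grazer sizes does catch the eye, because blanket protection can tilt a contest between unequal rivals. In models with many phytoplankton sizes, it probably overprotects small, nutrient-efficient cells, which can dominate and leave diatoms last behind a respectable chlorophyll curve.

That requires at least two kinds of phytoplankton, and you have one. There is no rival to displace, so your threshold simply does its textbook job of preventing grazers from eating their food to extinction. Keep the common value of 0.5 mmol C/m³ and run the exercise as written.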